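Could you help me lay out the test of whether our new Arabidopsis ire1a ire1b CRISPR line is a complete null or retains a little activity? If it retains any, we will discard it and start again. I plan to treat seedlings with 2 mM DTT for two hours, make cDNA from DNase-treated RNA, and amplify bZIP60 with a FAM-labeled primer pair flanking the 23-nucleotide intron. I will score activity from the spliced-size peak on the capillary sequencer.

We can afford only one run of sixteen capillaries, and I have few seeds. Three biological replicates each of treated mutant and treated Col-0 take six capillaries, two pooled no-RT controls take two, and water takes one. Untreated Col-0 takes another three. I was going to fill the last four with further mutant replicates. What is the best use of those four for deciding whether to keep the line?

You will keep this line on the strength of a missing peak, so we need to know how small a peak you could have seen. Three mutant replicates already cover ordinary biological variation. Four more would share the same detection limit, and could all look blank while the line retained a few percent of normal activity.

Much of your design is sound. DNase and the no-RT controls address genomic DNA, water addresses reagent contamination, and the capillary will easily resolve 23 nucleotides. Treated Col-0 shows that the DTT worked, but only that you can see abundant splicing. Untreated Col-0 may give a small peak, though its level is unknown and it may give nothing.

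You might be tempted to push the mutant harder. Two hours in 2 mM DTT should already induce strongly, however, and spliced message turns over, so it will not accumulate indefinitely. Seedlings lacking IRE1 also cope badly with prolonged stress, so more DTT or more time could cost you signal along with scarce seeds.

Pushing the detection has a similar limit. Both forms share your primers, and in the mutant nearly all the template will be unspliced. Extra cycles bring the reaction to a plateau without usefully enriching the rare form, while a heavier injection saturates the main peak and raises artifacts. What, then, would abundant unspliced template give on its own? None of your controls answers that. The blanks lack template, Col-0 can splice, and the mutant is the very thing in question. The splice sites sit in two stem-loops, and a polymerase that occasionally jumps such a structure could make a shorter product resembling the spliced one. If that happens here, even a perfect null would show a small, reproducible peak, and this background would set your real detection limit.

I would use all four capillaries for separate amplifications of Arabidopsis genomic DNA, where every copy retains the intron. Choose an input that gives an unspliced peak similar to the mutant's, and amplify and inject it exactly like the cDNA. Calculate the ratio of spliced-size to unspliced signal, and set a threshold three standard deviations above the genomic mean.

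With treated Col-0 strongly positive, mutant replicates consistently above that threshold mean starting again. If they stay within background, keep the line even if a faint peak is visible, and describe it as having no detectable splicing.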